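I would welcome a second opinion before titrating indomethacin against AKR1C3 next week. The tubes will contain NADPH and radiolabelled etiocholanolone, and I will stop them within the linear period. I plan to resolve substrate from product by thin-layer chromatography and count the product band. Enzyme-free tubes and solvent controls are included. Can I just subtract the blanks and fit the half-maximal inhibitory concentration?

Yes. Blank subtraction breaks down for this enzyme, substrate and inhibitor when rates come from NADPH fluorescence in a plate reader. There, some enzyme-free wells fade faster than the reactions, especially at high indomethacin doses, and no inhibition midpoint can be fitted.

You are counting separated steroid product, so fluorescence drift, whatever drives it, never enters your numbers. Subtract the enzyme-free counts, divide by the similarly corrected solvent-control counts, and multiply by 100. Fit those percentages against log indomethacin concentration, just as you planned.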